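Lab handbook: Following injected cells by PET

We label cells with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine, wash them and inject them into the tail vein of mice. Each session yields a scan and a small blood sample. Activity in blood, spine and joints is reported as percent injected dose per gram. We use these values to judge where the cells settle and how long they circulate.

These readings combine labeled cells with metal released by dying cells, which circulates and lodges in bone. Controls only expose this background, so get it excreted.

1. For ⁸⁹Zr, inject deferoxamine, 50 mg/kg intramuscularly, because oral absorption is poor. For ⁶⁸Ga, deferiprone works better, at 26 mg/kg by gavage.
2. Start 30 minutes before the cells, because deposited zirconium is hard to remove.
3. Repeat three times daily through the last scan, because leakage continues.
4. Keep an unchelated group to estimate the background removed. Live cells appear to keep their label, but check yours.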